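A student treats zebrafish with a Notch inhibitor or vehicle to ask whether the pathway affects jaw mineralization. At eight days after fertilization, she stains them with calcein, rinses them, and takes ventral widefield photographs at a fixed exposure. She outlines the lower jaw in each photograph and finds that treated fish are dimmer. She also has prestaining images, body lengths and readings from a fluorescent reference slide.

**Question 1. When can a dimmer jaw reflect a change in skin?**

From about four weeks of age, zebrafish carry breeding tubercles on the lower jaw, and calcein enters their dead keratinized caps. Shedding removes that signal within a day, and it takes 7–14 days to return. Developmental Notch inhibition also reduces tubercles. In fish that old, they must be excluded by depth or position.

**Question 2. Could that explain her result?**

It could not, because her fish are eight days old. Neither group has formed tubercles, so the inhibitor cannot have changed their contribution. Her widefield outlines are suitable, and she has no need to mask the epidermis.

**Question 3. How should she finish the analysis?**

She should calculate F = (mean jaw − mean background) / mean reference for each image, subtract each fish's prestaining F from its stained F, and compare the groups. Lower uptake supports reduced jaw mineralization. As in any larval experiment, the body lengths will help her judge whether this is part of a general developmental delay.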